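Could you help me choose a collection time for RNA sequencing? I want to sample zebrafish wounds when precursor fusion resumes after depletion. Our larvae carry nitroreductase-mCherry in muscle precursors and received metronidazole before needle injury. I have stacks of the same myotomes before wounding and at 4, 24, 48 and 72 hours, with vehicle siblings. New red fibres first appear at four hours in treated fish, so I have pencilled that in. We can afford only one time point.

Rescore the fibres before booking that collection. Your four-hour signal is probably mCherry from dying precursors entering injured fibres, so you could sequence wounds where no fusion has resumed. Track each fibre through the stacks. Exclude those red beforehand and those that redden early, only at treated wounds, then fade. Collect when new, lasting label appears, using vehicle siblings to define the expected window, usually from one to two days. If none appears, you have no evidence of resumed fusion. Uptake is inferred, so confirm your chosen time by filming cells merging with fibres.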